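A response lost when the gene regulator YAP carries its S94A mutation looks like a response that needs TEAD, the partner that the mutation dislodges. But S94A also weakens association with SRF, and in mammary cells it abolishes responses that removing TEAD increases. A mutation affects whatever relies on the altered site, regardless of its designer's intentions.

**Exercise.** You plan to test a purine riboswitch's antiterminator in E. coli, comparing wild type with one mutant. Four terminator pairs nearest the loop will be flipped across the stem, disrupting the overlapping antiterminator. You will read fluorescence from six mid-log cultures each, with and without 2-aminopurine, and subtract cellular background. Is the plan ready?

**Solution.** The flipped strand, like YAP's surface, has two partners. The antiterminator's other strand corresponds to TEAD, and the terminator's other arm to SRF. Nothing here checks that the second partnership still works. If it fails, the mutant will be bright, and you may discard a sound model.

The plan therefore needs more constructs. Four loop-end flips can be enough to damage a terminator whose pairing, GC content and U-tract are intact. Why is unknown, and the limit may vary. Introduce flips successively from each end of the overlap, skipping none, since only two or three may be usable. Retest each mutant and the wild type without the aptamer, including the upstream antiterminator strand. Draw conclusions from the smallest locked-off mutants that still terminate normally.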